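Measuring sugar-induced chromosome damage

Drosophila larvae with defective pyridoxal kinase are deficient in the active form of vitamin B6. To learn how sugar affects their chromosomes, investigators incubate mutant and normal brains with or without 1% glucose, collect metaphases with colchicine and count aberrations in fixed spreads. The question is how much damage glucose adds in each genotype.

Equal colchicine exposure does not produce equal arrest in this design. Some 40% of mitotic cells in glucose-treated mutants retain a spindle, whereas the other groups lose theirs. The most damaged group may consequently supply fewer readable metaphases.

Include 1.7 mM tyrosine (0.31 mg/mL) in all four groups throughout incubation, which removes about half of this resistance. Dissolve it in warm 0.7% NaCl and let the solution cool before adding 10% fetal bovine serum. Hold the brains in 2 mL at 25°C for four hours, the last 90 minutes with 10 µM colchicine. After hypotonic treatment and fixation, record 100 × aberrations / metaphases for each brain.

Pyridoxal phosphate improves arrest similarly but also prevents breakage, so it belongs only in rescue controls. Tyrosine has no detectable effect on breakage, although support for this is slight and should be checked against glucose-treated mutants lacking it.

Residual failure shows up as anaphases and as spindles in tubulin-stained brains. The benefit is established only for one allele at 1% glucose, so examine spindles before extending the practice.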